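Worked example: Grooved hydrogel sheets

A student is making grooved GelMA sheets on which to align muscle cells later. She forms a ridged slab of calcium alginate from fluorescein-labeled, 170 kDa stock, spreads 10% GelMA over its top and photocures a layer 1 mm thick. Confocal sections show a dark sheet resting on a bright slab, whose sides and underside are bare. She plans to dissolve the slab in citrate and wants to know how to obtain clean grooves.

Such images arise because fluorescein is attached to the alginate chains and travels with them. A region stays bright while the chains remain, even after citrate has taken away their calcium, and it darkens when they leave. The useful question is therefore what lies between the chains and the bath.

Trouble occurs when alginate particles are enclosed in crosslinked GelMA. Chains of about 170 kDa can remain there after two days of washing, probably because the network obstructs them. In that arrangement, one first reduces them to about 16 kDa by stirring for three days at 80 °C.

Here the slab lies outside the GelMA, with bare faces that will touch the wash. Its chains can pass straight into the liquid, so shortening them is unnecessary. The student should proceed with her stock as planned.

1. Save the starting images and microscope settings, and image a sheet made without alginate to establish background.
2. Immerse the assembly in plenty of 55 mM sodium citrate in phosphate-buffered saline at 37 °C, with the slab facing up. Both citrate and phosphate capture calcium.
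3. Rock gently until the slab has gone. Small exposed gels dissolve in tens of minutes, although a thick slab takes longer and may need fresh solution.
4. Replace the bath to carry off dissolved polymer, then rinse out the citrate before adding any cells.
5. Image again at the saved settings, paying attention to the groove floors. Wash again if a bright film clings there.

Laboratories report mixed results with alginate removal, so the last check is worth making even in this easy geometry. A return to background cannot exclude traces, but it supports the ordinary reading that the slab has dissolved and washed away.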